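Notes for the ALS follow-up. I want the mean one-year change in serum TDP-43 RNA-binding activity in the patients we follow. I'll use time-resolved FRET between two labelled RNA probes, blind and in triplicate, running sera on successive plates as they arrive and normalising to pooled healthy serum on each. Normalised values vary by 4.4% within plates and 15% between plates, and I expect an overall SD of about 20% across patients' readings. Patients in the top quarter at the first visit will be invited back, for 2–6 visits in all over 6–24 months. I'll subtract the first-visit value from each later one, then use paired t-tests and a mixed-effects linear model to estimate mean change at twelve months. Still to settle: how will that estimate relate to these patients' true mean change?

The first-visit reading both selects the patients and serves as their baseline. A noisy baseline alone would only cost precision, because its errors would average to zero. Choosing the top quarter, however, favours readings that happened to err upwards. Later samples go on different plates with fresh errors, so they will read lower on average even if nobody changes. This is regression to the mean.

Its size depends on how much of the spread is noise. Combining 4.4% and 15% gives an assay SD of roughly 15.6%. Against an overall SD of 20%, that is about 60% of the variance. The 15% is what remains after normalisation, and neither blinding nor triplicates on one plate will remove it.

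For a roughly normal distribution, the top quarter averages 1.27 SDs above the mean. Setting the patient mean to 100, the selected group will start near 125, with about 15 of those 25 excess points due to error. Perfectly stable patients would therefore return at about 110, an apparent fall of roughly 12%. Short-term biological fluctuation could add to this.

The estimate will thus be biased downwards by roughly 15 points, enough to invent a decline or hide a real rise. Paired t-tests could easily call it significant, and a mixed model of the same differences inherits the bias, although its exact size will depend on how time is fitted. The telltale pattern would be a drop by the second visit followed by a plateau.

I'll use the first visit for selection only, draw a fresh baseline sample, and measure twelve-month change from that. Sera will be stored in aliquots so that each patient's series can run on one plate. If the first visit must remain time zero, re-assaying a stored aliquot alongside the later samples will remove the assay part of the bias.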